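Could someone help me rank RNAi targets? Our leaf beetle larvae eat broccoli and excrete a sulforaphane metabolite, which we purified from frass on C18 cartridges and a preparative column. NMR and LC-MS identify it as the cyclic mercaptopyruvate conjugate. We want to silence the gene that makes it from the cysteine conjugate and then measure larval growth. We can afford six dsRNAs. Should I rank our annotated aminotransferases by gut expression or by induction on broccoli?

Settle the enzyme family before ordering, because all six targets could be wrong. Your compound, the 4-hydroxy form, can arise spontaneously on cartridges and preparative columns from a 4-amino analogue. That analogue keeps the cysteine nitrogen, which an aminotransferase would remove.

First, run fresh frass extract without cleanup, beside frass from a precursor-free diet. Look in negative mode for m/z 295.025, eluting before the hydroxy form at 296.009. Recheck after each purification step to see whether the first peak gives way to the second.

Next, feed conjugate made with [¹³C₃,¹⁵N]cysteine. An amino form that keeps the nitrogen gains four daltons, while the hydroxy form gains three. Both land at nominal 299, so assign them by retention time.

If ¹⁵N stays, move enzymes that oxidize amino groups, such as L-amino acid oxidases, to the top, and test gut extracts for oxygen and keto acid dependence. Keep your current list if fresh samples and short incubations lack the amino form and turnover needs a keto acid. Then rank by expression within the supported family.

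This conversion is known from one beetle species and one isothiocyanate. No enzyme has been identified, and both routes might operate.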